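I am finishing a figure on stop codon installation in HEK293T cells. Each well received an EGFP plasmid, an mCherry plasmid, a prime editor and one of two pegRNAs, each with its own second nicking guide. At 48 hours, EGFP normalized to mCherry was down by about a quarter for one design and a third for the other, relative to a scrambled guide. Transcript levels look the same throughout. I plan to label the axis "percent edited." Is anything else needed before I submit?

Yes, that label needs sequencing, and interpreting the fluorescence needs another control. Directing a nickase to EGFP can modestly reduce the protein even when no edit is made. A scrambled guide misses this effect because it does not take the editor to the gene, and mCherry normalization cannot be trusted to cancel it. The effect can leave mRNA untouched, so your steady transcripts offer no reassurance.

First, rerun the scrambled and editing groups alongside Cas9 H840A nickase that has no reverse transcriptase. Each design needs its own nickase group, containing the same pegRNA and the same second nicking guide. Match the transfections and include replicates.

Second, measure fluorescence at about 48 hours and harvest DNA at the same time.

Third, amplify each target and sequence it deeply. Your "percent edited" is 100 times the number of reads carrying exactly the intended change, divided by all aligned reads. Show indels separately.

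Fourth, take the normalized EGFP signals from the scrambled (N), nickase (K) and editor (P) groups. Calculate total loss as 1 − P/N, background as 1 − K/N, and approximate editing-associated loss as 1 − P/K. The distinction can matter a great deal. Hypothetically, 16% editing on top of 20% background gives 1 − 0.84 × 0.80, or about 33% loss, which is double the real efficiency.

Finally, check 1 − P/K against the reads in each replicate, and use the sequenced value wherever they conflict. That formula has not been validated. It supposes multiplying effects, identical background from nickase and editor, and completely dark edited copies. Background may not explain the entire gap.

If you must submit the current data, label the axis "EGFP reduction" and state that editing was not measured and is probably lower.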